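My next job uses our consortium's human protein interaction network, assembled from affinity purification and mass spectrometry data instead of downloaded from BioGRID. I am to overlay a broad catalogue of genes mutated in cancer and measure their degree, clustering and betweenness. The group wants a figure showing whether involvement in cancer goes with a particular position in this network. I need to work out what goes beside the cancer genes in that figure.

My first thought is random genes, but they differ from cancer genes in what they do as well as in disease status. Some functions occupy distinctive network positions, so that gap mixes the two. Matching on function narrows most gaps and can flip one, while many persist. This holds in BioGRID and largely carries over to other human interaction networks, so changing the data source gives me no reason to skip it. I need two sets of controls.

First I will drop self-interactions and proteins with degree above 500. For functions I will use Gene Ontology biological process annotations without IEA or IPI evidence, the latter being derived from interactions themselves. I will keep terms with at least 500 genes whose children each have fewer than 500, and restrict everything to annotated genes.

The matching is the part to get right, because each gene counts toward several terms at once. I will start with a random non-cancer set as large as the cancer set and score it by summing, over terms, the squared difference between its count and the cancer set's count. Then I will propose random single-gene swaps with the non-cancer pool, keeping only those that lower the score, until it reaches zero or I have made 100,000 proposals.

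I need 1,000 such sets and 1,000 plain random ones. Matched sets are somewhat less varied, so I will inspect their overlap along with their fit. For each measure, I will locate the cancer set's 25th, 50th and 75th percentiles among the corresponding control values to get empirical p-values. I expect betweenness to remain high, though extra study of individual cancer genes could contribute to whatever remains.

The figure will show cancer, random and matched sets side by side, marking which gaps shrink, reverse or persist. I will write the conclusion about cancer involvement from the matched comparison.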